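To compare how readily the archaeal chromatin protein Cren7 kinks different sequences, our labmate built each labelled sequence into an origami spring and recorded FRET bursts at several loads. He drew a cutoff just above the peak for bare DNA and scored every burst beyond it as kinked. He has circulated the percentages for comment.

That cutoff also captures any mid-FRET background arising only when protein meets origami, which would flatter the least-kinked sequences most. Bare DNA cannot expose this. He needs matched measurements of Cren7 on each labelled sequence free in solution. Should the middle signal be absent there but steady on origami, whatever the sequence, protein or load, even with the spring cut, it belongs in a separate Gaussian of constant area. Only the kinked and straight areas then enter his percentages. A signal that survives without origami, or varies systematically, needs investigating instead.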